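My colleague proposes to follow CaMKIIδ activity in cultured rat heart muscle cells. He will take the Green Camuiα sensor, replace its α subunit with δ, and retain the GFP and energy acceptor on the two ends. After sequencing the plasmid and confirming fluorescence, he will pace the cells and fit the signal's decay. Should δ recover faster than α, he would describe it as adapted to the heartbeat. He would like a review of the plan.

The decay of a CaMKII signal depends on phosphorylation between neighbouring subunits. In neurons, an α sensor lacking that phosphorylation site decays about ten times faster. Neither sequencing nor fluorescence shows that a sensor has neighbours.

Swapping isoforms is also no formality. Green Camuiβ produces a large proportion of undersized species in cleared HEK293 lysate, where the α version is full size. Neither the behaviour of δ nor the signal from such species is settled, but poor assembly in heart cells could imitate the fast recovery he hopes to see. He should add these steps.

1. Express the δ sensor and δ carrying only GFP in separate heart cell cultures. Prepare GFP-tagged CaMKIIα as a marker for full complexes.
2. Borrow the HEK293 extraction as a starting point. Sonicate about 2 million cells in 250 µl Tris-buffered saline, then spin for 10 minutes at 70,000 r.p.m. in a TLA110 rotor. Keep the pellet.
3. Inject 20 µl of supernatant onto a Superose 6 10/300 size-exclusion column at 0.4 ml/min, exciting at 475 nm and detecting at 507 nm. Peaks after the marker are smaller species.
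4. Run supernatant and pellet on a denaturing gel and probe for GFP. Read this before the traces, because fragments can also elute late. If there are any, address cleavage and repeat.
5. If most protein is in the pellet, or both δ constructs elute late, change the extraction before blaming the design. Test untagged δ too, locating it in column fractions with a CaMKII antibody.
6. If the sensor alone is late and is full length, try different linkers or tag positions, then rerun it to see whether that helped.

Once both δ constructs are intact and full size, he should calibrate against mutants lacking calmodulin binding or the phosphorylation site, and then start pacing.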